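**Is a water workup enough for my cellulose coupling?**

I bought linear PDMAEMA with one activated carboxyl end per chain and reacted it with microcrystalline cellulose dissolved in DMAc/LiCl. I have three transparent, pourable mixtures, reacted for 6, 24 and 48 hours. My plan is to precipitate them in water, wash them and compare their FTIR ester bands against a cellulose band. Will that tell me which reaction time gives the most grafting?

Yes, that plan suits a relative comparison.

The case to worry about is DMAEMA polymerized together with a divinyl crosslinker in the cellulose solution. That can create gel particles a few tens of micrometres wide, even in a liquid that pours. Precipitation locks them inside the cellulose, where they survive washing and may account for most of the apparent graft. There you would dilute fivefold in DMAc/LiCl, centrifuge and filter beforehand.

You started with ready-made linear chains, each with a single reactive end. They cannot build a network, and those that fail to couple remain soluble in cool water. You have no microgel to remove, so carry on as you intended.

First, run each mixture slowly into plenty of deionized water, stirring to keep the precipitate finely divided. Leave it soaking for around five days, with fresh water every second day. Keep the bath at room temperature, since PDMAEMA becomes less soluble in hot water. Collect the solids and vacuum-dry them to a steady weight.

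Next, acquire spectra of all three products and your starting cellulose, using consistent baselines. For each, divide the ester intensity near 1724 cm⁻¹ by the glycosidic intensity at 897 cm⁻¹. Rank the reaction times by this quotient, and repeat the preparations if the values are close.

A larger quotient means that more PDMAEMA was retained per unit of cellulose. It does not by itself demonstrate a bond, because long chains can be slow to escape. You can check the washing by soaking one sample again and seeing whether its value holds. If you eventually need weight percentages, make a calibration curve from weighed mixtures of your two starting polymers.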